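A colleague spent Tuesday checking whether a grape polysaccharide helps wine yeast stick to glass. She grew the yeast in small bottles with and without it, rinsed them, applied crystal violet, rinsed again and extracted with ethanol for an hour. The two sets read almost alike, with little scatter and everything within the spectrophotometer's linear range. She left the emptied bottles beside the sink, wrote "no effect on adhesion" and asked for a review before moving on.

Those bottles should be rescued before anyone washes them. So far, she can say only that ethanol-extractable dye did not detectably differ. An additive that changes a film's density or composition can also change how much stain resists extraction. Low scatter and linearity give no warning, since they concern only the dye that dissolved.

She should look at the bottles against something white, then give all of them 10% (v/v) acetic acid, matching the ethanol volume and reaching every stained surface. After an hour, she should measure at 570 nm against the acid, repeating across both sets if color lingers. Yeast-free bottles, processed with and without polysaccharide, supply the background to subtract.

With a standard curve for each solvent, she can find each dye mass by multiplying corrected absorbance by dilution factor and volume, then dividing by the slope. Her report should compare both fractions and the totals. The original answer may survive, provided the confidence interval for the difference in totals rules out a meaningful change. Any extra dye could reflect matrix as well as yeast.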